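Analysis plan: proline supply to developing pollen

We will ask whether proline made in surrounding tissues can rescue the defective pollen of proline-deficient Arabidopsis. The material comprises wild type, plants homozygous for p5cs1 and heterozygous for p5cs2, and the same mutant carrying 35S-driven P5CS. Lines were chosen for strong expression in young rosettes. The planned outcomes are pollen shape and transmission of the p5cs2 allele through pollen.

The usual design keeps plants unstressed and drops lines that lose expression, but it is biased toward finding no rescue. Expression of 35S-driven P5CS can fade around flowering, apparently through silencing, leaving proline at the mutant level. Dropping those lines may leave none. Mild salt can restore floral proline, so we will proceed as follows.

1. We will water with 100 mM NaCl (5.84 g per liter) twice weekly, from the onset of flowering to the end of the experiment, however strong rosette expression was.
2. All three genotypes will be grown with and without salt. Because salt induces native P5CS1, the primary comparison will be between salted transgenics and salted untransformed mutants.
3. We will assay free proline in at least three inflorescence samples per group and, if feasible, separately in stage 9–10 anthers and pollen. Failed rescue will be called uninformative unless salted transgenics clearly exceed salted mutants and approach unstressed wild type.
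4. Only flowers that developed during treatment will be scored. We will lower the dose if salted wild-type pollen is abnormal, and use a promoter-GUS reporter to check that salt has not shifted the expression pattern.
5. We will count aberrant grains, pollinate wild-type pistils and genotype the progeny. Without rescue, nearly half the grains should be aberrant and transmission close to zero. Full rescue predicts almost no aberrant grains and 50% transmission.

Floral proline need not reach pollen, so we will add pollen-specific P5CS as a positive control and test a tapetum driver before generalizing about surrounding tissues.

The salt regime rests on one group's work, has no established mechanism and may not be optimal. Step 3 checks it in our material. Salt can be omitted for lines whose floral expression and proline prove to stay high on plain water.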